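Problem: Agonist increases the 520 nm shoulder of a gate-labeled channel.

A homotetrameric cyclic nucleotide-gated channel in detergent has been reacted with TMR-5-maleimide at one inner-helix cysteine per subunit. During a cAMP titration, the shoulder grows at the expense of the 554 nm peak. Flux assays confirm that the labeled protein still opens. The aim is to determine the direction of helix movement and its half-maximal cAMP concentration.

Explanation: This spectrum is compatible with a widening gate. The shoulder comes from nonfluorescent stacked pairs called H-dimers, and it is easily mistaken for a proximity gauge. However, a rigid closed bundle can hold nearly linkerless dyes close together at angles that prevent stacking. Loosening may free them to pair even as their attachment points separate.

Action: Take the direction from fluorescence anisotropy. Energy migration between TMR molecules (homo-FRET, R0 about 44 Å) reduces it without requiring contact.

1. Make a control with 0.05–0.1 dye per subunit and a test sample with 0.4–0.6. Use C(4,k)p^k(1−p)^(4−k), the fraction of tetramers bearing k dyes at labeling fraction p, to verify that labeled channels are mainly singly labeled in the control and multiply labeled in the test.
2. At each cAMP concentration, obtain A520/A554, mean emission wavelength and r = (IVV − G·IVH)/(IVV + 2G·IVH) for both. Here G = IHV/IHH, and the letters give the excitation and emission polarizer orientations.
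3. Inspect the control first. It should be almost flat. If so, subtract the test anisotropy from it. A shrinking gap points to separation, and a growing gap points to approach.
4. Compare mean lifetimes across both samples and all concentrations. If they vary, withhold that conclusion, since quenching or transfer to dark dimers can inflate r.
5. Fit biexponential anisotropy decays, linking the slow tumbling time between samples at each concentration. A lower starting anisotropy in the test sample reveals unresolved fast transfer.
6. Fit the three readouts to separate sigmoids and compare their midpoints with the flux data. Give preference to anisotropy, as the spectral midpoints may be offset.

Limits: Distances require a model that includes dimers and mixed labeling. Increased stacking on opening is not established as general, and its mechanism is tentative. Longer tethers, mobile sites or separation beyond reach may reduce stacking instead. Record known closed and open samples before using the shoulder to identify states.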